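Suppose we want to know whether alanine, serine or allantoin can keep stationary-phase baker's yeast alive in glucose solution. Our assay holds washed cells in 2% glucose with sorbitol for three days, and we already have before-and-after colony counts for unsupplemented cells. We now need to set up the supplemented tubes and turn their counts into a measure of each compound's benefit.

Titrate glucose, then test supplements at the lowest fully killing dose, perhaps 10 mM, alongside 110 mM (2%).

At dose g, final CFU equals initial CFU times survival, S(g). Protection is therefore P(g) = log10 S_supplemented(g) − log10 S_control(g). A killing plateau fixes only the second term. The first can keep falling, so equally lethal doses can differ by about three logs of protection. Thus P(110) = 0 does not imply P(low) = 0.

That size is known from only one strain background, so estimate P(low) − P(110), with a confidence interval, before rejecting any supplement.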